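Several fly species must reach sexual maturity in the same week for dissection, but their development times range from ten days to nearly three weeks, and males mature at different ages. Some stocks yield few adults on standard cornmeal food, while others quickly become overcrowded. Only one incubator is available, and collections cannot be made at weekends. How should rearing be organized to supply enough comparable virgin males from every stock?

Stagger the egg laying, working backwards from dissection week. For each species, add egg-to-adult time to male maturation time and start the slowest first. Measure both in a pilot generation at one temperature that all tolerate, usually 22 to 23°C for Drosophila, with a 12:12 light cycle. Compare males a few days past their own maturity, confirmed by motile sperm in the seminal vesicles or fertile matings.

Control density, since crowding alters both timing and body size. Limit prolific stocks to overnight laying, or transfer 30 to 50 larvae per vial. Give weak stocks more vials, extra yeast and a paper pupation surface. If yields stay low, try banana or species-specific food, recording the diet difference.

Set up three batches two or three days apart, aiming for midweek eclosion and twice the males needed. Clear vials on Monday morning, discard weekend adults, and collect morning and late afternoon through Friday. For fast-maturing species, keep only males collected within about eight hours of clearing; daily collection suffices for slow ones.

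Age males in dated groups of about ten, with fresh food on Mondays and Fridays. Keep the females from each collection for a week, since larvae reveal that mating occurred. Finally, dissect a mix of species each day and record thorax length to account for size.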